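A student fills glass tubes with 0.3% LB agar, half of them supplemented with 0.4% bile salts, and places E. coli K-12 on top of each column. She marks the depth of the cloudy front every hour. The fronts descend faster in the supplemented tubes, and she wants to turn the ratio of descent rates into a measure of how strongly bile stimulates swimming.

Front speed depends on cell behaviour B, growth G and gel structure S, so v = f(B, G, S). Bile salts can soften 0.3% agar, even at 0.1%. Her ratio may therefore exceed one through S alone, and the sparse evidence supplies no correction factor.

Isolating B requires fixing S and checking G. It follows that she should grow cells with and without bile, wash gently, load identical bile-free tubes immediately, and read early. However, B may revert once bile is gone, so equal rates cannot exclude an effect. Filming cells in broth with and without bile eliminates S while preserving exposure, giving the strongest test.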